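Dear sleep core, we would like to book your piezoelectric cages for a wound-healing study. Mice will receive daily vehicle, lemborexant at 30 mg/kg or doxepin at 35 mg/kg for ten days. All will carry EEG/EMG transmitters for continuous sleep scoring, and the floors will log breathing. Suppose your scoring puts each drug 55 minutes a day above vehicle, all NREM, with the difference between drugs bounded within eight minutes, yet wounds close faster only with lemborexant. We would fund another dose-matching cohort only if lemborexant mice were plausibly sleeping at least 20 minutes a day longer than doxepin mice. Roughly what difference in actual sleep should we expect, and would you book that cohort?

The scored difference is 55 minus 55, or zero minutes a day, with a bound of eight. For lemborexant mice actually to sleep 20 minutes longer, scoring would need a drug-specific error of about 20 minutes, or 12 at the most favorable edge of that bound. Errors shared by both treatments cancel.

The first candidate is sedated stillness being counted as sleep. This would matter if sleep were inferred from the piezoelectric floors, since a motionless, regularly breathing mouse can appear asleep. Here, however, the floors only log breathing. Sleep is scored from cortical activity and muscle tone, which ordinarily distinguish quiet wakefulness from NREM, so drug effects on movement or respiration do not carry directly into the totals.

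The second candidate is doxepin slowing the waking EEG through its antihistamine and antimuscarinic actions. Some ambiguous epochs are possible at this dose. However, roughly a fifth to over a third of its entire scored gain would have to be wakefulness that mimics NREM in both EEG and EMG. Histamine blockade promotes real NREM sleep, and nothing stated suggests such a dissociation. The remaining candidate, unrecorded rebound or tolerance, is covered by continuous recording across the ten days.

Faster wound closure is not itself evidence of a scoring error. The drugs act on different receptors and could differ in their effects on inflammation, perfusion, skin repair or sleep quality while producing equal sleep duration. Matching the duration again would not separate those explanations.

Expect a difference in actual sleep of about zero minutes a day, within roughly eight minutes either way. A lemborexant advantage of 20 minutes is unlikely, and continuous EEG/EMG justifies fairly high confidence in that forecast. The funding criterion is not met, so do not book the additional dose-matching cohort.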